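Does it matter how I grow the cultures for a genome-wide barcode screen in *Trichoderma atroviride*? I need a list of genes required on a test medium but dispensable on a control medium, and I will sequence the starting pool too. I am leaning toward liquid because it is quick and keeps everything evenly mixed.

Fitness scores measured against the starting pool are almost uncorrelated between liquid replicates in this species, with R around 0.1 despite the mixing. Sequencing new conidia from agar brings that to around 0.6.

I would do a small run of each before committing. Divide one spore suspension among triplicates of both media in both formats, and treat the starting samples identically. Take mycelium from liquid at 48 hours, and conidia from plates after 84 hours at 28 °C. Using test-versus-control scores, look at how well replicates correlate, how much they scatter and whether known mutants drop out.

Are plates certain to give you a better list? No. Sporulation might repackage nuclei into units that mix well, but that is speculation. The plate protocol could instead just widen the range of scores, lifting R without cutting error, and the benefit might fade once you compare two media.

Let the small run decide. Stay with liquid if the two work comparably well, and go spore to spore if plates are still distinctly better.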